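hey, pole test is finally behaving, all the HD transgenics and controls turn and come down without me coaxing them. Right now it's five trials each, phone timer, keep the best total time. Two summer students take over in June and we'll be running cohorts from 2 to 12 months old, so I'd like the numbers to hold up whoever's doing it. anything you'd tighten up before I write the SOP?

The main thing I'd change is keeping the best time, which rewards one lucky run or a slide. Use the median of the five trials and save every value. Record time to turn as well as total time, since turning can reveal a deficit that the total hides. I'd also film from a fixed side view and score the videos blind to genotype.

Define the timing exactly: start when the hand releases the mouse, head up at a marked height, call the turn when it faces fully downward, and stop when all four paws reach the floor. Set a 60 second cutoff and allow no coaxing. Log falls, slides, jumps and failures to turn separately, and decide now how they count. Assigning the cutoff to falls and failures is common, but report their frequency too, because they'll matter more as the HD mice age.

Tell the students that faster needn't mean healthier. BACHD and young N171-82Q mice can descend sooner than controls despite motor deficits, possibly through poor braking. This varies with line, age and lab, so check the direction in your own mice with two-sided tests. Also analyze controlled descents alone, and read the times alongside slides, falls and rotarod performance.

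Write down the pole's height, diameter and wrapping, with a photo, and keep the setup that's working. Specify 30 to 60 minutes of room acclimation, consistent lighting and time of day, at least a minute between trials, and cleaning and drying between mice. Use the same training before each age point, such as three trials on each of the two preceding days. Weigh the mice every session, since weight can affect descent, and note whether each cohort is naive or has been tested before.

Before June, save about 20 clips, including awkward trials, as a reference set. Have both students score them independently, aiming to agree with you within about half a second and on every failure call, then watch each run a few spare mice, because placement varies between people too. Split genotypes and ages evenly between them and record the operator, so a handling difference can't masquerade as progression. Finally, have one follow the draft SOP while you stay silent, and add whatever they needed to ask.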